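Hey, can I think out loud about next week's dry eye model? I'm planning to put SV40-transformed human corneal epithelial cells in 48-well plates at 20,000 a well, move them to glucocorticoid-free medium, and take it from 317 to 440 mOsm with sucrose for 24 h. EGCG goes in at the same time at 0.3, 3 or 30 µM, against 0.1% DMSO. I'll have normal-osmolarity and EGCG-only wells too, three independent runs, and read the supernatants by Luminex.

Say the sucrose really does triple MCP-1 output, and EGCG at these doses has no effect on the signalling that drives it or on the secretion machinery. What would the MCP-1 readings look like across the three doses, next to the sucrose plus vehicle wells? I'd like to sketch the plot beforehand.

Luminex reports antibody-recognisable MCP-1 accumulated in the supernatant. With signalling and secretion untouched, a lower reading would require fewer productive cells or poorer detection.

Cell loss is the first possibility. EGCG oxidises in medium and generates peroxide, which could add to osmotic stress in a way that EGCG-only wells would miss. However, mimicking even a halving of the induced increase would require losing roughly a third of the cells' output over the whole day. Both 440 mOsm and EGCG up to 30 µM are generally tolerated by corneal epithelial cultures, so that much damage is unlikely. A cell count in the combined wells would reveal it.

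EGCG could also bind MCP-1 or the assay antibodies. Much of it will have decayed by 24 h, though, and protein-rich assay buffer and bead washes further limit interference from it or its products. Substantial masking is therefore unlikely, and spiking MCP-1 into spent 30 µM medium would check any unexpected dip.

The sketch should be essentially flat. With normal-osmolarity wells set to 1, sucrose plus vehicle sits at about 3, as do 0.3, 3 and 30 µM EGCG, each near 100% of vehicle. The EGCG-only wells stay near 1.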